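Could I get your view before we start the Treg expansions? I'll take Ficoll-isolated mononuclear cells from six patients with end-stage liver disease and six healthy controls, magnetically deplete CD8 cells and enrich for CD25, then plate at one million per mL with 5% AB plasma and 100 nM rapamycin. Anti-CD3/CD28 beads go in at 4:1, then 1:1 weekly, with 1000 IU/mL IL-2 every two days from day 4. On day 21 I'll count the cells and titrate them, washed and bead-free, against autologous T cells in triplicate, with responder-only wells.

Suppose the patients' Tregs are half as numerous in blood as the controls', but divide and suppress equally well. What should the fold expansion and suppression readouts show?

The starting point is what each readout is normalised to. Fold expansion divides the day-21 count by the number plated, and suppression is measured at set ratios of Tregs to responders. Because both groups are plated at the same density with the same bead ratio and IL-2, abundance in blood drops out of both measurements.

It could re-enter through purity, since CD25 enrichment also captures activated conventional CD4 cells. If the shortage reflects general lymphopenia, purity need not change. If Tregs are selectively halved and carryover stays constant, an illustrative purity of 80% would fall to about 67%. That changes the Treg input by about a sixth, or a quarter of one doubling, which is small beside ordinary donor variation over three weeks. Contaminants would have to outgrow the Tregs to create a large difference, and 100 nM rapamycin works against that. FOXP3 staining on days 0 and 21 would document the purity.

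Autologous responders are another consideration, because T cells in advanced liver disease may proliferate less well. Expressing suppression against each donor's stimulated responder-only wells accounts for the baseline difference. It would fail only if proliferation were close to background or the patients' responders differed markedly in their susceptibility, and nothing given suggests either. The washed Tregs carry no beads, so the assay needs its own identical stimulus in all comparison wells.

The expected result is therefore similar fold expansion in patients and controls, with overlapping suppression curves that decline as the Tregs are diluted. The twofold deficit should appear in the starting yield per millilitre of blood and carry through to the final yield. For example, at 100-fold expansion, one million patient cells would give 100 million, while two million control cells from the same blood volume would give 200 million. Patients would need about twice the blood, or one more doubling, to reach the same dose.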